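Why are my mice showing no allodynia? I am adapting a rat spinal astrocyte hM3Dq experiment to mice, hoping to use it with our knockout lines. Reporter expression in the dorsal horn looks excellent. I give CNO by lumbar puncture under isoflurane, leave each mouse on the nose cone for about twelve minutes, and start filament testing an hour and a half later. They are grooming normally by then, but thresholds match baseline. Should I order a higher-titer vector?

Flat thresholds can arise when astrocytes are activated while the cord receives almost no touch or movement input. In rats, Aβ activity during the first minutes appears to set the direction of plasticity. With it, C-fiber synapses strengthen, and without it they can weaken for hours. Waking up before testing does not supply what was missed, and more vector would not supply it either.

This evidence comes from systemic dosing in male rats, and the sensory explanation rests mostly on recordings. Mice, intrathecal delivery and very brief anesthesia are uncertain, and females may differ, so check it this way:

1. Habituate hM3Dq and control-vector mice to handling and the apparatus, then measure baselines.
2. Randomize both groups to awake or anesthetized dosing. Give everyone the same intraperitoneal CNO dose. The rat dose is 3 mg/kg, which needs piloting in mice.
3. Let awake mice move freely at once. Keep the others under for your usual twelve minutes without handling, ideally injecting through a preimplanted cannula. Record activity for at least 15 minutes.
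4. Test blind at 1.5, 4.5, 24 and 48 hours.
5. Calculate each mouse's change from baseline. Within each condition, subtract the mean control change from the mean hM3Dq change. Compare those two differences, using pilot variability to size the groups.
6. Verify expression. In separate animals, stain for c-Fos and Pax2 at 90 minutes. More labeled inhibitory neurons and fewer presumed excitatory ones after anesthetized dosing would support this explanation.

If the rat pattern holds, awake dosing will lower mechanical thresholds for up to about two days, while anesthetized dosing will leave them near baseline. Don't expect analgesia just because synapses weaken. If the awake group is also flat, investigate dose and receptor function.

Should you need spinal delivery, implant a catheter days ahead and pilot injections in awake mice.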